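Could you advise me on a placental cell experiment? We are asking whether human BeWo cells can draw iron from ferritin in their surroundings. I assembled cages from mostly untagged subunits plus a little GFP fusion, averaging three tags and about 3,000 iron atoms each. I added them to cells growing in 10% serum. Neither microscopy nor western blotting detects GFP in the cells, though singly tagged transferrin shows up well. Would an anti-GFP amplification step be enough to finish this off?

Both of your readouts arise from GFP retained in cells, so their sensitivity to iron depends on tags divided by iron atoms. Your cages give 3/3,000, while saturated human transferrin gives 1/2. Equal delivery could yield 500 times less signal. Amplification might help there, but it cannot help if GFP obstructs uptake, and either is possible. I would proceed as follows.

1. Create a need for iron, since replete cells have little to correct. Pretreat with deferoxamine, wash thoroughly, and check in spare wells that the cells still internalize and recycle transferrin.
2. Switch to medium free of serum and transferrin.
3. Add untagged loaded ferritin. Compare it with buffer, apoferritin at equal protein, and heat-denatured ferritin and ferric ammonium citrate at equal iron.
4. Follow TFRC mRNA by qPCR, choosing the duration from a separate iron-loaded transferrin control. It should decline as starvation eases.

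If intact ferritin gives the best recovery, it is probably a usable source. If free iron does equally well, leakage from the cages remains possible. Neither outcome proves endocytosis or use by a healthy placenta.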